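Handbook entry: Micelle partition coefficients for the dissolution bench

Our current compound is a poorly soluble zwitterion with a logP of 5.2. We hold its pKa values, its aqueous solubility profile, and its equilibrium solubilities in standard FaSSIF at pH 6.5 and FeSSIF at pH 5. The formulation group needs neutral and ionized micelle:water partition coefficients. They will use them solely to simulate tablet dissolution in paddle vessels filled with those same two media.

1. Confirm what is being simulated. Standard media lack fatty acids, which can shift a lipophilic zwitterion's solubility, so intestinal predictions may overstate fasted exposure and understate the food effect. These vessels contain exactly the media already measured, so lipid supplements are unnecessary.
2. Fit both coefficients to the existing solubilities as usual, entering 3 mM bile salt for FaSSIF and 15 mM for FeSSIF to match the vessels.
3. Check that the fit reproduces both measurements, because solubility drives the calculated dissolution rate, and then run the simulation.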